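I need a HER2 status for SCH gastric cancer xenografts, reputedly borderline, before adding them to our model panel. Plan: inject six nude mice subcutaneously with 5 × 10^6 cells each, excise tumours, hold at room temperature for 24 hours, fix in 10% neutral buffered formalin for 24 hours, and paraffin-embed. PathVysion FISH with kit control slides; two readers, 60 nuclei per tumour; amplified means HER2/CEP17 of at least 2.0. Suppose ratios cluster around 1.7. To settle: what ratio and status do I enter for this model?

Let's compare our tumours with the material behind the cutoff. The 2.0 threshold assumes prompt fixation, ideally within an hour. Ours spend a day ischaemic at room temperature, while nucleases cut DNA and nuclei autolyse. The kit slides never experience this, so they can pass regardless.

We might hope that signal loss cancels in a ratio, but that requires both targets to disappear equally. CEP17 is a large repeat array whose bright signal tolerates partial damage. Each HER2 copy is a smaller target and more readily becomes uncountable, so we expect the ratio to fall.

How much loss would matter? Losing just 15% of HER2 signals relative to CEP17 turns 2.0 into 1.7, and about 26% does the same to 2.3. Both are plausible after 24 hours. All six tumours share the delay, so their agreement cannot reassure us.

We should therefore enter neither 1.7 nor non-amplified, and record the status as indeterminate because of delayed fixation. The true ratio is probably higher and may well be amplified, but we cannot back-calculate it. We need tumours sliced and placed in formalin immediately, fixed for 24 hours, and scored again to obtain the panel entry.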